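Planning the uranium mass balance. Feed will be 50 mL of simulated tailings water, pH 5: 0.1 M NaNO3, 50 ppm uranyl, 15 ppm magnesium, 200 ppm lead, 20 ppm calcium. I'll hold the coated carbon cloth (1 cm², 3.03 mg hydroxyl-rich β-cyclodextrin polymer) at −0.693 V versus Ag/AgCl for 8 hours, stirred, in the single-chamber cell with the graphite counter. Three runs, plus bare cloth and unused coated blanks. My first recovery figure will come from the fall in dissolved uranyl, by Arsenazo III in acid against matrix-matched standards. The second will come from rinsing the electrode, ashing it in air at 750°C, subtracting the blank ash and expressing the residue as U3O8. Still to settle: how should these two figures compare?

A uranyl ion reaching the cloth is bound and can be reduced to insoluble oxide, but it arrives alongside roughly five times as many lead ions. At about 1 mM, lead plates below roughly −0.41 V versus Ag/AgCl. At −0.693 V it has nearly 0.3 V of driving force and eight stirred hours to deposit, whatever the polymer's selectivity. Some may instead become PbO2 on the counter electrode.

The cathodic lead largely survives rinsing and remains after ashing as oxide or lead uranate. Unused blanks cannot correct for it. The feed holds about 2.5 mg of uranyl, equivalent to 2.6 mg of U3O8, and 10 mg of lead, equivalent to 10.8 mg of PbO. Depositing just a quarter of the lead therefore adds about 100 percentage points to apparent recovery.

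Calcium and magnesium cannot plate here. Some could precipitate at a locally alkaline surface, but their smaller amounts and weak binding make this secondary.

The ash figure should therefore greatly exceed the Arsenazo figure, probably passing 100% and possibly reaching severalfold higher. Use acidic Arsenazo to estimate removal, checking standards with and without lead because its concentration will fall. To close the balance, dissolve the ash in nitric acid and measure uranium and lead by ICP, including the rinses and counter-electrode washings.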